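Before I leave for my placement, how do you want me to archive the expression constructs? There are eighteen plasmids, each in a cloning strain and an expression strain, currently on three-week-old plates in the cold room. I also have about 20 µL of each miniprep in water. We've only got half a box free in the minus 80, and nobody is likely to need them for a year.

Please freeze the eighteen cloning strains as glycerol stocks and keep the minipreps at minus 20 as the backup. The expression strains can be skipped, since they are best freshly transformed anyway. That takes eighteen slots, and half a box holds about forty, so there is room for any expression strain that was hard to make.

Three-week-old plates should still be viable. Pick a colony of each verified clone into 3 to 5 mL of LB with antibiotic and grow overnight, restreaking first if you have a spare day. If one won't grow, retransform from 1 µL of its miniprep. Mix 0.5 mL of culture with 0.5 mL of sterile 50% glycerol in a screw-cap cryovial and put it at minus 80, with freezer-proof labels on the lid and side.

DNA in water will be fine frozen for a year in tightly closed tubes. As 20 µL isn't much, miniprep the leftover culture for any that are dilute or particularly valuable.

Put a sheet on the shared drive listing each construct, host, antibiotic, box position and intended expression strain, with the maps, sequencing results and any induction conditions that worked. A few days before leaving, streak a scrape of each frozen stock on selective agar without letting it thaw, and only bin the old plates once all eighteen have grown.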